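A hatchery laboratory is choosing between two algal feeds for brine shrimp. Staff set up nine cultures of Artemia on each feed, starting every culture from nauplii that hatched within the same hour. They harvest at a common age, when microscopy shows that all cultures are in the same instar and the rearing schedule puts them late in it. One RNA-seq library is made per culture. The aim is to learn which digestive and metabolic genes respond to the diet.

Begin with what a library records. A culture of age t that develops at rate r has made progress p = rt. Harvesting together fixes t, and microscopy confines p to one instar, but food can alter r. One culture may thus be preparing to shed while another has barely started.

A gene's log expression is then roughly f(p) + d, where f describes its molt cycle and d is the diet effect, present only on the second feed. A plain contrast returns d plus the difference in average f(p). That extra term can exceed d, and adding cultures will not cancel it if one feed consistently slows growth. The procedure follows from removing it.

First, we need a readout of p. In Daphnia, the chitin synthase gene kkv and the neverland gene nvd1 climb from postmolt to premolt. Their use in Artemia is an extrapolation from narrow evidence, so check the corresponding genes in animals collected at known times after shedding.

Second, cultures with similar p should cluster. Map the validated markers onto a principal component plot of the 500 or so most variable genes, and assign sub-stages.

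Third, and most importantly, f(p) largely cancels between cultures sharing a sub-stage. Cross-tabulate feed and sub-stage, analyze those with both feeds replicated, and disclose omissions and imbalance. Without a split, omit nothing.

Fourth, f is nearly linear over a short interval, so a covariate can absorb the remainder. Define phase as the leading principal component of the markers' variance-stabilized counts, and compare `~ phase + feed` with `~ phase` by likelihood ratio.

Finally, d is separable only if the feeds overlap in phase. Verify this, and see how adjustment shifts the fold changes. Keep proteases and cuticle genes under scrutiny, since they may follow both molt and diet. Adjustment hides effects of developmental speed, so also compare phase itself between feeds.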